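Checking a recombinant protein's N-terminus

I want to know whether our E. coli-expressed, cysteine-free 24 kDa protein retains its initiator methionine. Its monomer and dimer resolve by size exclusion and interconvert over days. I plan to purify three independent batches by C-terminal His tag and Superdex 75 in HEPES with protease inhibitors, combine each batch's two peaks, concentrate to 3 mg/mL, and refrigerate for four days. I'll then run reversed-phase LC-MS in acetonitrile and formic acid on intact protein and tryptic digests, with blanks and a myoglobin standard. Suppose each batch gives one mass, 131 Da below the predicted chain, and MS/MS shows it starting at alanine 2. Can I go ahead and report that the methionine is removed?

A loss of 131 Da matches one methionine residue, but intact mass alone does not locate the loss. Here, MS/MS independently places the start at alanine 2. Trypsin cuts after lysine and arginine, so it should not create that terminus, and the intact measurement precedes any digestion. Alanine in the second position also favours removal by E. coli methionine aminopeptidase.

A methionine-bearing population could be missed if purification selected against it. However, the tag is at the C-terminus, and combining both size exclusion peaks keeps either form represented even if the N-terminus influences dimerisation. Interconversion during storage changes association without changing the chain's mass. With no cysteines there are no disulfide-linked dimers, and acidic acetonitrile should dissociate the noncovalent ones, so a single mass is expected.

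Four days in the refrigerator could allow a contaminating peptidase to trim the protein. Yet it would have to remove exactly one residue, essentially completely, in three purified batches kept cold with inhibitors. Partial or ragged trimming would be more likely and would give extra masses. Storage could also oxidise a retained methionine, but that would add 16 Da rather than hide the chain.

If methionine were retained, a species would appear 131 Da above the observed one, or 159 Da above if still formylated. Both are easily resolved at 24 kDa, and such similar intact proteins should ionise comparably. Fragmentation in the source is unlikely to remove one residue cleanly from every molecule, while the myoglobin standard and blanks cover calibration and carryover.

None of these risks warrants changing the plan. Given those results, you can go ahead and report with high confidence that the initiator methionine is removed and the purified protein begins at alanine 2, with no retained form detected.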